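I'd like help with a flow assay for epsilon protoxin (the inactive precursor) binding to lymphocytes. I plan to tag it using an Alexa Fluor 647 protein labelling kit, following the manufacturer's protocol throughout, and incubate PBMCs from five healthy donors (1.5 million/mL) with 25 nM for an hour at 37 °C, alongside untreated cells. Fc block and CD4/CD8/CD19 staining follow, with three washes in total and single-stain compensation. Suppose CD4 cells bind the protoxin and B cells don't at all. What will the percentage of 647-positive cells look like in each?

The kit attaches Alexa Fluor 647 covalently to the protein's amines, and its purification step removes unreacted dye. Cells then become fluorescent in proportion to the labelled protein they retain, and you score them as positive against a gate set on untreated cells.

Could B cells pick up signal without binding, through leftover dye or fluid uptake at 37 °C? Any residual dye will be largely hydrolysed, and it is highly charged and crosses intact membranes poorly. Lymphocytes also take up very little fluid, so an hour at 25 nM followed by three washes should leave negligible signal. Your single stains handle spillover from the lineage markers.

You should therefore see a 647-positive percentage clearly above the untreated value in CD4 cells, while B cells stay at or near background, roughly 1% or less with a typical gate. The exact CD4 figure will depend on receptor abundance and will vary among donors. If binding per cell is modest, the whole peak may shift with only part crossing the gate, so report median fluorescence alongside the percentage.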